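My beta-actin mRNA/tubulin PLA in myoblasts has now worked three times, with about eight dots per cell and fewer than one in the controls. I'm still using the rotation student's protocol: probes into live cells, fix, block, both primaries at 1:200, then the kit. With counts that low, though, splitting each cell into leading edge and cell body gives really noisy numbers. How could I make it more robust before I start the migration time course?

Your assay is specific, but you're short of counts. Two dots at a leading edge carry about 70% counting error, and with hundreds or thousands of beta-actin mRNAs per cell, there should be room to improve. I'd spend a week on these, in order.

1. The inherited antibody dilutions are the first suspect. Cross-titrate both at 1:50, 1:200 and 1:1,000, with matching negative controls, and try overnight at 4°C. Include the dilute end because excess antibody can also hurt PLA. Aim for 30 to 50 separate dots per cell.
2. Fixation may be costing you dots or losing microtubules, especially at the edge. Avoid cold rinses, and since your probes are already bound, try methanol for 10 minutes then acetone for two, both at −20°C. Formaldehyde can lower RNA-filament PLA signal, though this is less certain for tubulin than for vimentin. Compare against 4% formaldehyde in PHEM buffer at 37°C for 10 minutes, judging by dots over controls and probe retention. Keep subsequent steps RNase-free.
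3. Too few transcripts may carry probe. Titrate delivery, compare 30 and 60 nM probe, and add probes against more sites on the mRNA, since each tag is another chance of detection.
4. The kit steps may be underperforming. Use fresh ligation buffer, keep enzymes cold and never let wells dry. Longer amplification mostly makes dots bigger.

To find the weak step quickly, take one slide through delivery and fixation, stain tubulin, and image the probes directly or through their tag. Broken filaments point to fixation and sparse granules to delivery. Good images of both point to the antibodies or kit, but don't clear the fixative, which can reduce PLA signal without changing the staining. A PLA with two different tubulin antibodies will test the kit.

Even if counts stay low, you can run the time course by pooling dots from 50 to 100 cells per time point instead of calculating ratios for each cell. Define the edge beforehand, say the front 5 micrometers of a phalloidin outline (use a whole-cell stain after methanol, which disrupts phalloidin binding), and fit a negative binomial mixed model that accounts for region area, cell and experiment, using at least three independent runs.

Include a nocodazole control, and measure regional mRNA too, since beta-actin mRNA accumulates at the front regardless of any change in association. Stagger the starts so that all time points go through PLA together.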